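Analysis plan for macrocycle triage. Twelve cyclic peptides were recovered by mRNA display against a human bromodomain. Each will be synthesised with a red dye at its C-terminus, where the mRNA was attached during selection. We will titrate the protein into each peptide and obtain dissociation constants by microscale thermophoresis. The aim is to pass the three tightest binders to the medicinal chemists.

No macrocycle will be eliminated on its C-terminal conjugate alone. An end that tolerated mRNA may not tolerate a dye, which could obstruct binding or alter the peptide's shape, making a nanomolar binder appear micromolar. Because the frequency of this error is unknown, every apparently weak hit will be retested, either labelled at the N-terminus or unlabelled by surface plasmon resonance. Disagreement well beyond replicate scatter will flag dye interference. Unlabelled affinity will determine the final three, and a hit will be recorded as weak only when its dye-free form binds weakly.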